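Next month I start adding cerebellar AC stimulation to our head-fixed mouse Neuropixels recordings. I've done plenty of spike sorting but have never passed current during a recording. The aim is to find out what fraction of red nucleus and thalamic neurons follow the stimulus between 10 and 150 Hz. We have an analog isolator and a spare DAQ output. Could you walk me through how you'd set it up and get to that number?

I'd drive the isolator in current mode from the DAQ, between a 2 to 3 mm electrode on thinned skull over the cerebellum and a larger return on the neck or shoulder, separate from recording ground. Record the actual current through an isolated monitor, with a sync pulse shared with the probe, and check for DC offset.

Artifact is the main hurdle, so rehearse in saline, then pilot in one mouse. Start around 20 µA and work toward 100 to 200 µA, staying below movement and amplifier saturation. Inspect the raw AP band, since its filter passes some stimulus and harmonics. If it clips, lower the gain or try the tip reference. Subtract a moving cycle-averaged artifact template, since a notch leaves harmonics.

Use 10, 20, 40, 80 and 150 Hz plus sham, randomized in 20-second blocks with one-second ramps and equal rests, six times each. Sort everything together after high-pass filtering and median referencing, and confirm that spike amplitude and shape don't vary with phase, since phase-dependent detection mimics locking.

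For each unit and frequency, inspect the phase histogram, compute PPC on both ordinary and doubled phases, and judge responsiveness from the larger. Cerebellar stimulation can lock cells to two opposite phases, which cancel in ordinary PPC, so you could undercount followers, especially around 80 Hz, though this is less certain in awake mice. Test against ISI-shuffled surrogates, taking the larger value there too, with false discovery correction. Report the fraction per frequency, region and mouse at matched spike counts, alongside sham. Add a skin-only stimulation control, because both regions respond to sensation and movement.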